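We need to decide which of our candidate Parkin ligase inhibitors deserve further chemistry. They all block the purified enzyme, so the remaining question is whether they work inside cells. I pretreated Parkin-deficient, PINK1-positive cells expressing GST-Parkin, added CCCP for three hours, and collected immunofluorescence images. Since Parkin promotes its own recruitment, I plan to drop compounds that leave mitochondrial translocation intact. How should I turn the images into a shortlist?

Change the reporter first, because this one could make a perfect inhibitor look inactive. GST dimerizes, allowing even catalytically dead Parkin to gather on mitochondrial phospho-ubiquitin without generating more docking sites. Such multivalency is handy for trapping transient E2 interactions with Ash-Parkin C431A and Azami-Green fusions, but here it bypasses the feedback you want to measure.

Repeat the treatment with HA-Parkin, using HA-C431A to represent complete inhibition. Run wild type and C431A with GST alongside them, plus GST-C431A carrying A320R, which should lose recruitment because it binds phospho-ubiquitin poorly. The tag effect is documented only for overexpression in one cell line, and these controls will check it in yours.

Score over 100 cells per condition in each of three experiments, including vehicle controls. From the percentages of HA-expressing cells showing translocation after CCCP, calculate inhibition as (uninhibited wild type − compound-treated wild type) / (uninhibited wild type − C431A). Shortlist compounds approaching 1, then confirm that they reduce mitochondrial substrate ubiquitination while leaving depolarization and PINK1 activity intact.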